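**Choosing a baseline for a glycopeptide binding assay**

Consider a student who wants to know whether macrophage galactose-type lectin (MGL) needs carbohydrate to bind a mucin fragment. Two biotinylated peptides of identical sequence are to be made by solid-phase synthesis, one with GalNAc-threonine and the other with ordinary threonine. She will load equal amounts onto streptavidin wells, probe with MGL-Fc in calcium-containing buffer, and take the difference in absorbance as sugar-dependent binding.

A baseline of this kind misleads when it is made by oxidizing a glycoprotein with periodate. The product retains sugars and gains aldehydes, and some mollusk hemocyanins treated this way bind more MGL on a plate than they did before.

The student's comparison peptide is built without carbohydrate and undergoes no such oxidation. It has no inner sugars to expose and no periodate-generated aldehydes or crosslinks, so it is a true sugar-free control. She should subtract its absorbance from that of the glycopeptide and report the difference as GalNAc-dependent binding.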